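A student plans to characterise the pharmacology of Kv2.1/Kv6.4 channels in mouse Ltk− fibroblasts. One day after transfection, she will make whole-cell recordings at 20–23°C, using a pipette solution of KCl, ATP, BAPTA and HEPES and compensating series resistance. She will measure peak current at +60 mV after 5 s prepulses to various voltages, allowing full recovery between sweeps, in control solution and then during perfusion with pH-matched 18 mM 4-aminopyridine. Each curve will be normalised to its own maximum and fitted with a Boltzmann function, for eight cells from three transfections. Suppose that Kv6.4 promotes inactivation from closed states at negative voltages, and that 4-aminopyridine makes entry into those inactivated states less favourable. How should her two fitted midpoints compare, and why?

Your test pulse reports the fraction of channels still available after each prepulse. Normalising each curve to its own maximum removes any uniform block or enhancement by 4-aminopyridine, leaving the voltage dependence. If the drug makes closed-state inactivation less favourable, more channels will remain available after negative prepulses, and stronger depolarisation will be needed to inactivate half of them.

Because drug always follows control, it is worth asking what you would see if the drug did nothing. Midpoints can drift as the cell dialyses, and a positive drift would mimic your effect. However, such drift is typically a few millivolts and more often negative, as expected if Kv2.1 becomes dephosphorylated, and your ATP should help limit it. Kv6.4 moves inactivation negative by tens of millivolts, so undoing even part of that should exceed the likely drift. Washout or a few time-matched control recordings would settle it if the shift proved small.

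The current may also include Kv2.1 homomers, which inactivate at more positive voltages. Preferential block of these would give the heteromers more weight and pull a single fitted midpoint negative, partly hiding your effect. Reversing the result would take a large homomeric fraction together with weak relief of inactivation. That is unlikely with good Kv6.4 expression, and a substantial mixture should show as two components in the control curve, which you could fit separately.

You should expect the midpoint in 4-aminopyridine to be less negative than in control, moving towards that of Kv2.1 alone. The drug opposes the closed-state inactivation that gives Kv2.1/Kv6.4 its unusually negative midpoint. The size of the shift has to be measured, and the slope may change too, but the normalised curve should move to the right whether the absolute peak current rises or falls.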